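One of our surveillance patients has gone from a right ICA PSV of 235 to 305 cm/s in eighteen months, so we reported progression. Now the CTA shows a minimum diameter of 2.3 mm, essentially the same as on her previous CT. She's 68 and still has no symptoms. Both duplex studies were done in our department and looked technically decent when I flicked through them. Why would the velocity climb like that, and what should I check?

My best bet is a measurement difference, especially angle correction. Setting the cursor at 67 degrees when the true angle is 60 would produce almost this entire rise. Compare the stored images side by side for angle, cursor alignment, gate position, gain and scanner, and check whether the earlier study missed the jet or the later one measured a post-ectopic beat.

Next, look at the left ICA on both CTAs, since a new severe stenosis or occlusion there can increase right-sided flow. Higher cardiac output from anaemia, thyrotoxicosis or a medication change can also do it, so compare blood pressure, pulse and haemoglobin.

The quickest discriminator is the CCA velocity. If it rose proportionally and the ICA/CCA ratio held steady, suspect increased flow. If only the ICA rose, suspect technique or a real change in the lesion.

Progression remains possible, because going from 2.3 to 2.0 mm could explain the rise and is within CTA measurement error, particularly with calcification. Have both CTs reread for area as well as diameter, and confirm that they span the same interval as the duplex studies. Compare total lesion length too, since beyond about 7 mm a longer stenosis can give a higher velocity at the same lumen area. That effect may not hold everywhere, and it would take roughly an extra centimetre to explain her whole rise.

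If it's still unclear, repeat the duplex on the original scanner at the original angle. Meanwhile, add an addendum saying CTA hasn't confirmed progression and tell the referrer, as it could change a decision about surgery.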